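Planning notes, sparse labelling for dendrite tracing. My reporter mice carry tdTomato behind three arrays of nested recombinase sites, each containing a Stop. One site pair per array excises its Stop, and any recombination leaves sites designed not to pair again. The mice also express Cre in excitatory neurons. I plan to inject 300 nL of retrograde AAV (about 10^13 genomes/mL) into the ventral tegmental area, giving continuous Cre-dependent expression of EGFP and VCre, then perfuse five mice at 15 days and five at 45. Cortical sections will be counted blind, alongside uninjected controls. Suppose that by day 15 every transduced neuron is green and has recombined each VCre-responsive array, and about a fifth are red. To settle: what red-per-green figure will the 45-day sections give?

The extra month matters only if the cassette can still change, or if cells that have already made their choice become easier or harder to count.

The first concern is that Cre and VCre remain present, so a cell that missed out initially might get further chances to turn red. That would happen if recombination left compatible sites around a retained Stop. In your design, however, the first event in each array either removes the Stop or strands it among sites that no longer pair. You have stipulated that the VCre-responsive arrays are all resolved by day 15, and any Cre-responsive array will have had even longer exposure. More enzyme therefore has no proper substrate. Rare recombination between mismatched sites is conceivable, but moving from 20% to even 25% would require about one in sixteen of the non-red cells to lose every remaining Stop within a month. That is a lot to ask of sites chosen for incompatibility, and nothing here suggests such leakiness.

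The second concern is detection. A neuron that recombined just before day 15 might not yet have accumulated visible tdTomato. That lag is roughly a few days, so it would affect only the latest cells to recombine, and somata become countable well before fine dendrites fill. EGFP will probably brighten too, but every transduced neuron is already green, so the denominator has no hidden population to recruit.

Expect about 0.2 red per green at 45 days, or roughly 20 red cells per 100 green, essentially the same as at day 15. The fraction is set by which site pairs recombined first, and it stops changing once the arrays are spent. The later sections may have brighter, better-filled dendrites, so score somata with thresholds that include dim cells at both ages. Your comparison can go ahead as planned.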